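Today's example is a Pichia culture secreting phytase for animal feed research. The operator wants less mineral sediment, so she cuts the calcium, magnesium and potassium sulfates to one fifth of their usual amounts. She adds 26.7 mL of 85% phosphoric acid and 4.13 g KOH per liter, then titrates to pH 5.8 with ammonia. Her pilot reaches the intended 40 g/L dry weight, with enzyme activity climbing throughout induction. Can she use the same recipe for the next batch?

Yes, she can, and I want you to see why. You may remember that one-fifth basal salts calls for about 5 g/L ammonium chloride up front, because otherwise proteases can abruptly wipe out the secreted protein. That concern arises when the phosphoric acid is diluted along with everything else. The acid is what captures ammonia as ammonium while you set the pH.

Now look at what she actually poured in. The sulfates went down, but the acid is still about 390 millimolar. Multiply by 1.1, subtract 74 millimolar for the KOH, and you have around 350 millimolar ammonium. That is the standard reserve, worth about 60 grams of dry cells per liter, and she is growing only 40. The salts she reduced never contained any nitrogen.

So she makes the same medium, lets ammonia control the pH, and feeds glycerol followed by methanol. She checks her usual reducing gels and harvests when intact phytase is greatest. There is no reason here to add a supplement.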